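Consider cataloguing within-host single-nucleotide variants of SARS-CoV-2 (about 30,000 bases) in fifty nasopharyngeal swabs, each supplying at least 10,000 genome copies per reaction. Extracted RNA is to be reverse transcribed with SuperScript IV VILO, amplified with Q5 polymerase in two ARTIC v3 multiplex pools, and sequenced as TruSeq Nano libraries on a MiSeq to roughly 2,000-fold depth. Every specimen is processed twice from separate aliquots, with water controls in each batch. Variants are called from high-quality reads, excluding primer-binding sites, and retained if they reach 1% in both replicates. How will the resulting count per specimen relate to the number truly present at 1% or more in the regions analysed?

Let's put the real signal on the board first. Acute SARS-CoV-2 infections usually carry only a few variants above 1%, and we are searching nearly 30,000 positions for them. At that frequency we have about 100 input templates and 20 reads. Random errors, at roughly 0.01–0.1% per base, will almost never reach that level twice, so duplication handles them well.

But errors aren't evenly spread. Slippage beside homopolymers, template switching at hairpins, mispriming and context-dependent miscalls recur at particular positions. Both aliquots meet the same sequence, enzymes and primers, so they can reproduce the same artifact. Errors made before sequencing have good quality scores, many lie outside masked primer sites, and water has no template to reveal them. If just one position in 3,000 behaves this way, we get ten false variants per specimen. That rate is illustrative, but such a thin tail is plausible at 1% and would rival or exceed our real count.

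We also lose some true variants. One at exactly 1% passes both replicates only about a quarter of the time, while one at 2% nearly always passes at full depth. Losing part of an already small set is unlikely to offset the artifacts.

We should therefore expect an overcount, possibly severalfold, concentrated at about 1–3% and at sites shared by unrelated specimens. To measure the excess, we should run sequence-defined synthetic RNA at matched input through the whole workflow, mask recurrent artifacts and set site-specific thresholds. Counts above about 3% will be more trustworthy.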